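A structural biologist who sees no X-ray scattering peak at 4.8 Å will naturally assume that a peptide has formed no β-sheets. Yet some fibrils built from those sheets lack the peak, possibly because their strands pack at a slant. Infrared spectroscopy shows that the sheets are there.

Microbiologists can be misled by three DNA variants used to identify livestock strains of Staphylococcus aureus CC398. These mark the lineage common on European and North American farms, so a separate animal lineage in China is labelled human. In both fields, the signature of one familiar version has been taken to define the whole class.

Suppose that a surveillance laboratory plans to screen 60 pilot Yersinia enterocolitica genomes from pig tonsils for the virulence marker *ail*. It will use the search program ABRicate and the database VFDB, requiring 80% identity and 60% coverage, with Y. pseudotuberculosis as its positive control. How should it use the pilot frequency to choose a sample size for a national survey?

That calculation would rest on a single signature too. The stored sequence corresponds to the scattering peak or the three variants, and the control shows only that another species' gene is recognised. If the pig isolates' version goes unseen, the frequency will read low, and the laboratory may budget thousands of genomes to chase an apparently rare gene. More samples would only repeat the error.

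No analogy could predict how complete the failure can be. At these settings, the screen can miss *ail* in every Y. enterocolitica carrier while still reporting other virulence genes and Y. pseudotuberculosis *ail*. The reference is probably too dissimilar, although the evidence covers just one database version. The laboratory should first run a known Y. enterocolitica carrier, such as a biotype 4 genome, with identical settings. A blank there makes the pilot's negatives uninformative. It should then annotate all 60 assemblies with a program such as Bakta, check candidates against a same-species *ail* sequence, and size the survey from that confirmed count.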